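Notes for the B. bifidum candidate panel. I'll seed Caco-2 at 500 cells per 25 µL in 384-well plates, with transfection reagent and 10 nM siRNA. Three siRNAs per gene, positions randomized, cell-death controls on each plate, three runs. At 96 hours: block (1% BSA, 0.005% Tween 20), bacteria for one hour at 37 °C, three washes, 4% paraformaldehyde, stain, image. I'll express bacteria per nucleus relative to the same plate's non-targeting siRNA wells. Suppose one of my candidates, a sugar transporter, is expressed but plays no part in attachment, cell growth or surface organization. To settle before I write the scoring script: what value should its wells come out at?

The score is bacteria per nucleus in the candidate wells divided by bacteria per nucleus in the non-targeting wells. If the transporter has no role in attachment, growth or surface organization, losing it changes neither the bacteria bound nor the number of cells.

Could transfection itself move the score? Reagent and siRNA can slow Caco-2 growth or alter the membrane, but the non-targeting wells get the same reagent, the same 10 nM siRNA and the same 96 hours. If that reduced adhesion by, say, 20%, both numerator and denominator would fall by 20% and the ratio would be unchanged. It would matter if I were normalizing to untransfected cells, which I'm not. Blocking, washing and fixation are likewise shared within each plate, and randomized positions keep edge effects from consistently favouring one gene.

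An individual siRNA may stray because of its sequence, but taking the median of three limits its influence. The cell-death controls will confirm that delivery worked on each plate.

For the script, I'll divide each well by its plate's non-targeting median, combine the three siRNAs within each run, and then summarize across the three runs. The spread of the non-targeting wells will define ordinary noise.

The transporter's wells should come out at about 1.0, meaning 100% of control or 0 on a log2 scale, and the gene should be scored as a non-hit.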